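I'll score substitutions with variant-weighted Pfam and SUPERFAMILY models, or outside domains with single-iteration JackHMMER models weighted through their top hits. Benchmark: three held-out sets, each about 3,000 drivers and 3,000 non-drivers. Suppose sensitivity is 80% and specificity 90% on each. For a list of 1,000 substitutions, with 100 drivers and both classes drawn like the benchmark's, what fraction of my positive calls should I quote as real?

The fraction wanted is the positive predictive value, which depends on how common drivers are in the list. Of 100 drivers, 80% sensitivity recovers 80. Of 900 non-drivers, 90% specificity leaves 90 wrongly called positive. The balanced benchmark would give a precision of about 89%, but that figure does not transfer to a list with only 10% drivers.

The remaining question is whether a substitution is treated the same way in the list as in the benchmark. It is mapped to a protein, assigned to a domain model or the JackHMMER fallback, weighted and compared with a threshold. Substitutions outside domains may be scored less reliably, since they receive shallower alignments and borrowed weights. A list rich in them could perform worse, and a fall in specificity to 85% would lower precision to about 37%. Here, however, both classes are drawn like the benchmark's, so the mix of routes is already reflected in the measured rates.

A substitution might also score well because its own label helped set the weights. The benchmark sets are held out, which removes that direct leak. Sharing domains with training variants could still flatter performance relative to unfamiliar protein families, but a list drawn in the same way shares that advantage. Neither concern warrants an adjustment.

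With the same models and threshold, the figure to quote is 80 out of 170, or about 47%. Slightly under half of the positive calls should be real drivers, with chance variation of roughly five or six percentage points either way at 95% coverage for a list of this size. The figure should be quoted alongside its assumed driver frequency of 10%.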